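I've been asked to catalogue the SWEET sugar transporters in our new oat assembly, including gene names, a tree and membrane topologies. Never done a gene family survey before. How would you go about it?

I'd find candidates by homology, curate the gene models, build the tree, and name them last. Rice has 21 SWEETs and Arabidopsis 17, so in hexaploid oat expect roughly 60 or more, often in sets of A, C and D homoeologues.

1. Collect the rice and Arabidopsis proteins, adding barley or Brachypodium as closer references.

2. Search your predicted proteins with BLASTP and with HMMER using the Pfam MtN3/saliva domain, PF03083, starting at an E-value of 1e-5. Pool the hits, keep one isoform per gene, and confirm the domains with InterProScan.

3. Search the assembly itself with miniprot or TBLASTN to catch unannotated copies.

4. Inspect each model against RNA-seq and its homoeologues. A typical SWEET has two domains and about 230 to 320 residues. Single domains often indicate broken models, and four may mean fused tandem genes. List partials and pseudogenes separately.

5. Align with MAFFT L-INS-i, trim the variable C-terminal tails, and run IQ-TREE with model selection and 1,000 ultrafast bootstraps. You should recover four clades, which you can display in iTOL.

6. Check for published oat names, then name the rest by rice orthology and subgenome, for example AsSWEET11-A. Use synteny from MCScanX for ambiguous cases, since oat translocations make chromosome numbers unreliable guides.

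7. Predict topologies with DeepTMHMM and a couple of other tools, such as Phobius and TOPCONS. Expect seven helices, arranged as two bundles of three joined by a linker helix, with the C terminus in the cytosol. Even a generally accurate predictor can repeat one mistake across a family. That may not happen with SWEETs, so try each tool on well-characterised rice and Arabidopsis members of all four clades, then take a consensus guided by the OsSWEET2b structure. Check odd counts against the alignment or an AlphaFold model before rejecting anything or reporting it as a real variant. Protter draws good diagrams.

Keep one spreadsheet with gene ID, name, coordinates, clade, length, topology and any manual corrections. Before tackling oat, run your searches on rice: recovering its known SWEETs is a quick check that the pipeline works.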